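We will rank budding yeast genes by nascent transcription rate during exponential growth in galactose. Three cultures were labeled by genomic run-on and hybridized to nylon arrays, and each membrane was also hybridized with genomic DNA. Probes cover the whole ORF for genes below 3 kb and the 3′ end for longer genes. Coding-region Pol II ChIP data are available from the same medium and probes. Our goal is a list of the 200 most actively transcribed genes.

Genomic DNA normalization alone would overfill this list with short genes, because run-on signal still declines with ORF length more steeply than Pol II ChIP signal does. We will treat the excess decline as an artifact. Closing the jump at 3 kb would leave it intact on either side, so we will correct the full curves.

1. We will divide by each membrane's genomic DNA signal, normalize, and average replicates, with no further division by length.
2. We will convert both assays to log2 z-scores over shared genes, saving the run-on log2 mean and standard deviation (SD).
3. Separately for each probe class, we will fit each assay against length by lowess, widening a 20% span if noisy.
4. We will calculate bias(L) = run-on curve(L) − ChIP curve(L).
5. Unless the curves already agree, we will rank by corrected log2 rate = (run-on z − bias(L)) × SD + mean.

The corrected trend should follow ChIP without an extra boundary jump. Because this approach rests on one platform and assumes ChIP's trend is real, we will also compare Spearman correlations with independent H3K36me3 data before and after correction.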